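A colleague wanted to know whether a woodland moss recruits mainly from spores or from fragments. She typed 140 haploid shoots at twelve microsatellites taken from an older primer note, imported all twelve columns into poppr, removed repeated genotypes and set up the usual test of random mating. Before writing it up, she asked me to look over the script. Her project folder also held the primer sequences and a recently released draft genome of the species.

The script assumes that twelve primer pairs amplify twelve separate loci, and this needs checking first. Panels developed without a genome can cover the same site twice. The ten markers used for the fungus *Lecanosticta acicola* amount to at most eight independent loci, because MD11 falls within MD1 and MD6 overlaps MD10.

Her statistic is r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), summed over marker pairs and based on distances between shoots at each marker. Overlapping markers contribute covariance however freely the moss mates, while the permutations break it up. With twelve equally variable markers there are 66 pairs, so each perfect duplicate should add about 1/66, or 0.015. Removing repeated genotypes leaves this bias in place, and a large sample makes it more likely to reach significance.

I recommended the following revision.

1. Align all primers to the draft genome, and group markers whose products are nested, overlapping or adjacent. Remember that separate contigs do not guarantee independence.
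2. For markers that cannot be placed, cross-tabulate alleles and run `pair.ia` on provisionally clone-corrected data. A fixed size offset suggests one repeat read twice. Strong association alone does not prove linkage, so present such removals as a sensitivity analysis.
3. Keep one marker from each group, judging first by scoring reliability, next by completeness and last by diversity.
4. Return to all 140 shoots and define genotypes from the retained markers. Check that `genotype_curve` levels off, then clone-correct.
5. Run `ia` with `sample = 999` on the complete and corrected sets, basing the conclusion on the corrected one.
6. Substitute the omitted partners and repeat. The answer should hold. Significance that requires both partners together indicates redundancy.

If association survives, she should consider mixed lineages or recent admixture before crediting fragmentation, and test within lineages where she has enough shoots.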